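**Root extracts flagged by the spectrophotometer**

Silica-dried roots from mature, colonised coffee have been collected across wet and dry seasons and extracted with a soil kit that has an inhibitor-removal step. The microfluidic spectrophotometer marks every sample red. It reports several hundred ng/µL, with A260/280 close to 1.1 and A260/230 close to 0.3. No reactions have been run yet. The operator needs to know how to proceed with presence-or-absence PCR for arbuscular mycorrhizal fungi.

Substances that distort a UV spectrum do not necessarily stop a polymerase, especially after dilution. A short, multicopy target also needs very little DNA. These flagged extracts are therefore likely to work, and replacing them untested can waste both days and samples.

**Action**

1. Confirm how they were made, since this is a better guide than the flag. The preparation should use about 250 mg of fine roots ground in liquid nitrogen, bead beating and an inhibitor-removal filter, with extra buffer if the tissue soaks it up.
2. Dilute to a nominal 20 ng/µL using the displayed concentration divided by 20. A reading of 400 calls for 20-fold dilution. The display probably overstates the DNA, but enough should remain.
3. Assemble 25 µL Taq reactions with 2 µL of diluted extract and 1 µM each of AMV4.5NF and AMDGR. Include a no-template control.
4. Cycle 35 times through 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.
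5. Keep every extract giving a distinct band near 300 bp, provided the control is blank. Disregard faint, much smaller bands, which are probably primer dimers.

**If no band appears**

Repeat with a larger and a smaller amount of template. Also add known amplifiable DNA to a reaction containing the extract. If that fails but amplifies on its own, inhibitors are present. If it works, suspect too little target.

Do not turn to CTAB for its slightly higher ratios, because such preps can fail even with PVP. Reserve predigestion with proteinase K and β-mercaptoethanol for work that needs purity itself.

**Limits**

This advice rests on little evidence, so try extracts from each season first. It is not established for quantitative PCR, long products, community sequencing or sparsely colonised roots. Only sequencing confirms what the band is.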